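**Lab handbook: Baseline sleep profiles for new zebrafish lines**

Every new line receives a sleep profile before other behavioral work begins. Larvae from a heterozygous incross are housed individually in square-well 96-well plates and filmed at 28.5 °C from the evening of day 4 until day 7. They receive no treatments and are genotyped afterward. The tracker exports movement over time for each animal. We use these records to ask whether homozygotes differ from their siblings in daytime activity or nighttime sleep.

Run these plates sealed. In an open well, losing a fraction f of the water multiplies salt concentration by 1/(1 − f). Replenishing it daily leaves a repeating rise and sudden fall, and interrupts the animals' behavior. Although oxygen seems a reason to keep wells open, larvae of this age tolerate sealing.

1. **Plan for surplus larvae.** Some wells will be lost to bubbles. Estimate the proportion with a pilot plate.
2. **Add one larva and roughly 650 µL of embryo medium per well.** Filling to about rim level leaves little room for air.
3. **Dry the rims and apply clear optical qPCR film.** Work from one edge across and press around every well, because wet or loose contacts can leak.
4. **Log every well with a bubble for exclusion.** Bubbles can interfere with movement detection and therefore with sleep scores.
5. **Place the plate in the tracker, ideally in recirculating water at 28.5 °C.** This keeps temperature steady.
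6. **Calibrate thresholds on the sealed plate.** Film can alter the image, so match detected movement to video under day and night lighting.
7. **Keep the film on and the box closed.** Do not feed, add water, or exchange medium. Watch temperature and tracking externally to avoid disturbance.
8. **Examine larvae and wells before genotyping.** Exclude further bubbles and leaks now, so that genotype cannot influence the decision.
9. **Plot each day and night separately.** Count continuous inactivity of one minute or longer as sleep. Controls should retain a clear rhythm and high daytime activity on the last day, since a general decline can masquerade as sleep.

The stronger, longer-lasting behavior attributed to sealing rests on experience and has not been quantified. Constant salinity is a probable but unconfirmed cause. If controls fade, review larval health, temperature, and the seal, then split siblings between sealed and refilled plates.

Older larvae, longer runs, smaller wells, and other films each need a pilot. Experiments requiring access to the wells should use open plates with daily water replacement. Always handle compared groups identically.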